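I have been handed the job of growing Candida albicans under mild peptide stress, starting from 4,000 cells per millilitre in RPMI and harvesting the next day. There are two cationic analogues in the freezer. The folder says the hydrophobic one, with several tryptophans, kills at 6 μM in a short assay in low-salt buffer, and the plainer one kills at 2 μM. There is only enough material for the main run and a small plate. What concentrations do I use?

I should try 1.5 to 3 μM for the hydrophobic analogue and 16 to 30 μM for the plainer one. Those are one quarter to one half, and 8 to 15 times, their respective buffer values. Raising both tenfold could stop the first culture. That peptide probably tolerates salt, and few cells with long exposure can cancel its modest loss of activity. Its relative probably loses far more. These guesses rest on thin evidence, so I will run dilutions alongside and harvest only if growth is substantial but reduced, with membranes mostly intact.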